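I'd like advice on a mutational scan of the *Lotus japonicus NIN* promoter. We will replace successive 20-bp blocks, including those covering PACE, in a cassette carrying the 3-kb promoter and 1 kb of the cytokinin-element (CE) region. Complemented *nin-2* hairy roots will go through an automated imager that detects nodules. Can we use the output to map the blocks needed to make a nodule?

Rebuild the scan on the 5-kb CE fragment first. Although 1 kb rescues *nin-2*, mutating PACE in that cassette apparently stops nodule formation, an observation backed by pictures but not total counts. With 5 kb, nodules form despite the mutation. Your imager could thus accurately record a requirement that comes from the shortened enhancer. Have it count all nodules and infected nodules separately, since PACE mutations impair infection at either length. Draw your map from the 5-kb series, and don't mark any block essential for nodule formation if nodules persist there.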